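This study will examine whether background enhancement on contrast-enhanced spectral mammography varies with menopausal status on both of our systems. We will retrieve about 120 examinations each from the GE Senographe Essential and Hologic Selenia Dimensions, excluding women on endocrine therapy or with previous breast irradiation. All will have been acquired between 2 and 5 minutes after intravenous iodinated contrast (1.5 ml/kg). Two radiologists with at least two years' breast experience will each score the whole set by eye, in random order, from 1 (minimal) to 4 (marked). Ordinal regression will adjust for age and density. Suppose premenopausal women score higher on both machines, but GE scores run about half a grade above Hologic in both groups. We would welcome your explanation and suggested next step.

The readers are scoring recombined images, which GE and Hologic produce with different X-ray spectra, filters and proprietary processing. The same iodine uptake can therefore look different on the two systems, and a similar offset in both menopausal groups fits that explanation well.

Different women were imaged on each machine, so could case mix be responsible? It would take a substantial imbalance to shift scores by half a grade. Contrast dose, timing window, exclusions and readers are shared, and age and density are adjusted for, which makes the imaging system the likelier source. The offset also cannot account for the menopausal difference, since that appears within each machine.

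Fit the ordinal model with system as a covariate, estimate the system-by-menopause interaction, and report system-specific odds ratios and weighted kappa for reader agreement. Imaging one iodine phantom on both units would help characterise the offset. You can conclude that premenopausal women show greater background enhancement on both systems, while raw grades should not be treated as interchangeable between them.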